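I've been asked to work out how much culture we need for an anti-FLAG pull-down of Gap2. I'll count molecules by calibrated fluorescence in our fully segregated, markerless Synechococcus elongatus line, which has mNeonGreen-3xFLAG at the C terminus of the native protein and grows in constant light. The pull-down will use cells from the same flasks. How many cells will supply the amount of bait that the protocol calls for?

This combination of organism, tag and lighting makes me pause, because tagged Gap2 sits at roughly half its wild-type level. If I were estimating what an unmodified cell contains, I would need the tagged-to-wild-type ratio, and I would double my count as a stopgap until I had it.

But which cells am I trying to describe? The ones going into the lysis tube come from the very flasks I am imaging. Whatever the tag has done to Gap2 abundance is already included in my count, and wild type appears nowhere in the calculation. Doubling would credit these cells with bait they don't have, and I would harvest half as much as I need.

So the ordinary arithmetic holds. I multiply the required moles of bait by Avogadro's number and divide by fusion copies per cell. Dividing that cell number by the culture's cell density gives the volume, to which I add our normal allowance for incomplete lysis and recovery. I'll size the harvest from the count as it stands.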